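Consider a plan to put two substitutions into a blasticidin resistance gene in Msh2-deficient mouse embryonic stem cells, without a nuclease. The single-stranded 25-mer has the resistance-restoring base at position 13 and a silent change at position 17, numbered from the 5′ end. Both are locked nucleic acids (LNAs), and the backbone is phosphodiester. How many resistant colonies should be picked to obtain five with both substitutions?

Selection guarantees the central edit, so the expected number of picks is five divided by the share retaining the other change. For a change at position 5, internal cutting of the oligo would reduce that share to about a tenth, calling for phosphorothioates between positions 5 and 8. Here the 5′ arm carries no change, and an LNA at position 17 keeps the second substitution in most selected colonies. With a share above one half, fewer than ten picks are needed on average. Use the oligo as designed and sequence sixteen to allow a margin.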